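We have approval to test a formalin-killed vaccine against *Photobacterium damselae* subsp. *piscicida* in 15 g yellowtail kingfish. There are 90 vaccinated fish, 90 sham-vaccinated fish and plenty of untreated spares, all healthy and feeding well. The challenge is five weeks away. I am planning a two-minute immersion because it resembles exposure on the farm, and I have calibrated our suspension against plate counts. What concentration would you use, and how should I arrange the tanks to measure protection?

Plan provisionally on 10⁶–10⁷ CFU/mL, but give each fish a small, uniform tail wound first. That matters more than the concentration. Sound skin and mucus appear to keep this organism out during a quick dip, so even 10⁷ CFU/mL may kill too few controls to show a vaccine effect. With a cut, losses rise with dose.

1. Make sure your approval extends to wounding. Implant any tags now, as they need two to three weeks to heal.
2. In two weeks, run a pilot on anesthetized, cut spares at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL. Divide about 20 fish per concentration between two tanks, and add uncut fish for comparison. Support for this approach is narrow and does not extend to measuring vaccine protection, so check it with your isolate.
3. Look for increasing mortality in both replicates, and take the concentration that kills around 60–80%.
4. At challenge, have someone unaware of the treatments anesthetize each fish and make one 1–2 mm scalpel cut on its tail.
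5. Transfer it promptly to the aerated seawater bath for two minutes. Confirm the concentration by plating.
6. Put equal numbers of marked vaccinated and sham fish in every tank, near 22°C, and log accidental injuries. Sharing keeps tank differences out of the comparison, and infection seldom passes to uninjured tankmates.
7. Because fresh cuts could allow spread, dip extra cut fish in sterile seawater. House some in the trial tanks and others on separate water to tell transmission from handling losses.
8. Euthanize fish that become moribund, and check their kidneys and those of survivors by culture and PCR.
9. Express protection as relative percent survival, 100 × (1 − vaccinated mortality/control mortality).

This design may overlook immunity that works at the skin. Should wounding be ruled out, use a titrated intraperitoneal injection instead.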